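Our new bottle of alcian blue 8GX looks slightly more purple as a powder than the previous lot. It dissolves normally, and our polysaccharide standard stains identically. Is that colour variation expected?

Yes, that is normal. Alcian blue lots differ in dye content, additives and particle size, all of which can shift the powder's shade. Normal solubility and identical staining of your standard are the checks that matter, so go ahead and use it.

A few habits help when changing lots:

- Record the lot number and the dye content from the certificate of analysis.
- For quantitative work, run a fresh standard curve and keep each comparison within one lot.
- Store the powder tightly capped, dry and dark, and filter working solutions before use.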